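Whatever your control does in the same direction as your treatment, you lose from your result. Take the compound PIR3.5, intended as a harmless stand-in for a kinase inhibitor. In certain leukaemia lines, for reasons still unknown, it is the deadlier of the two. Calling something inactive doesn't make it so, and its behaviour in one setting doesn't guarantee it in another.

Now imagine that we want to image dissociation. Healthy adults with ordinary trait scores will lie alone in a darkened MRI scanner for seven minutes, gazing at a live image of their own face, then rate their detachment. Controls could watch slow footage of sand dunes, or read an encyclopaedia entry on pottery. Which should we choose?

Notice that either choice is an activity, and that it will be our only baseline. If it produces the state we're studying, subtraction will cancel that state. The dunes are my candidate for the misbehaving compound. We could underestimate the induction and miss brain activity common to both kinds of detachment.

Why the dunes? That comes from knowledge of this field, since no analogy could tell you. Outside scanners, passively watching nature video alone in dim light raises depersonalization and derealization in average and high dissociators. Reading appears to leave those feelings largely alone, although it raises absorption.

Inside a scanner this remains a suspicion, and lying in the bore might itself detach people. So choose the entry provisionally, match duration and brightness, and pilot all three conditions there. Rate detachment and absorption separately, before and after. Adopt reading if its detachment scores hold steady while those for the face climb.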